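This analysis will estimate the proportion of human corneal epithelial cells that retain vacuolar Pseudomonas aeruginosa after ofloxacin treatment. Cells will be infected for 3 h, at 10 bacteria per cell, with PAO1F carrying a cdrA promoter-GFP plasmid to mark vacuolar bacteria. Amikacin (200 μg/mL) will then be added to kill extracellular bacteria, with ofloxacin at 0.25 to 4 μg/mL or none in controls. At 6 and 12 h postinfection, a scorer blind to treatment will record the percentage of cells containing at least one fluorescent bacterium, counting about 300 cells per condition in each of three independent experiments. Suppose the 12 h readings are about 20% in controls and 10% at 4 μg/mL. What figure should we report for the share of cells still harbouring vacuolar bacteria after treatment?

Your count depends on what makes a bacterium glow. The cdrA reporter was developed to read cyclic di-GMP levels in cultures and biofilms. Using it as a census assumes that every vacuolar bacterium has high cyclic di-GMP, keeps the plasmid and makes visible GFP. Intracellular Pseudomonas is heterogeneous, and being in a vacuole does not guarantee any of these. Acidic vacuoles may dim GFP, and drug-stressed survivors may express little.

The gap could easily matter. If just one in nine apparently negative cells held dark vacuolar bacteria, your 10% would really be 20%. One bright bacterium is enough to score a cell, which helps, but cells with only one or two survivors are easily missed. Conversely, GFP can linger in bacteria that ofloxacin has killed, so fluorescence does not establish survival.

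I would report that about 10% of cells contained cdrA-reporter-positive bacteria at 12 h with 4 μg/mL ofloxacin, against 20% in controls. The share containing any vacuolar bacteria is probably higher, and these data cannot say by how much. To get that figure, add a constitutive label or antibody stain with a vacuolar marker, excluding extracellular bacteria. To claim survival, also show regrowth after drug washout.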